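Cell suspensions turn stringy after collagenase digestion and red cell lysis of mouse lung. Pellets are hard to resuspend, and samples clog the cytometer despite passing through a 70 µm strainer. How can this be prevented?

The strings are almost certainly DNA from dead cells, so add DNase I at about 50 to 100 µg/mL to the digest. If you already use it, try a fresh aliquot and check the buffer. It needs magnesium and calcium, so use RPMI or HBSS containing both, without EDTA.

Then reduce cell death. Digest for 30 to 45 minutes at 37°C with gentle agitation, and wash before lysis. Limit ACK treatment to one or two minutes, then quench with ten volumes of cold medium containing serum. Perfusing the lungs with PBS through the right ventricle often lets you skip lysis altogether. Spin at 300 to 400 g for five minutes, and flick each pellet loose before adding liquid.

If strings appear after lysis, incubate in medium with 100 µg/mL DNase for five to ten minutes at room temperature. Rapid clearing confirms DNA, whereas persistent gritty fragments call for finer mincing. Avoid picking out the strings, because they carry trapped cells with them.

Finally, wash into cold PBS with 2% serum and 2 mM EDTA, at no more than ten million cells per mL. Filter through 35 to 40 µm mesh immediately before acquisition, since clumps form again while tubes wait.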